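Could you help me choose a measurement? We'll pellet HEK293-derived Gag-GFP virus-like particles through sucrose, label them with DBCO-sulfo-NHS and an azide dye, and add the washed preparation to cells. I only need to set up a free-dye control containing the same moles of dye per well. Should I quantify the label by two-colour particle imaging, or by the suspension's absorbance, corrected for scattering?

Absorbance pools every contributor, which misleads when the sum is assigned to just one. Pharmacologists face this when a drug vanishes from an enzyme incubation and all the loss is called metabolism, though much may be non-metabolic. In your tube, co-purified extracellular vesicles may well carry nearly all the dye, leaving most Gag particles dark. Any claim about those particles would require testing whether vesicles explain the signal.

Your control, however, has to match moles per well, and that quantity is the same whichever particles carry them. Use absorbance. Divide it by the dye's extinction coefficient and the path length, multiply by the volume dosed, and add that much free dye.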